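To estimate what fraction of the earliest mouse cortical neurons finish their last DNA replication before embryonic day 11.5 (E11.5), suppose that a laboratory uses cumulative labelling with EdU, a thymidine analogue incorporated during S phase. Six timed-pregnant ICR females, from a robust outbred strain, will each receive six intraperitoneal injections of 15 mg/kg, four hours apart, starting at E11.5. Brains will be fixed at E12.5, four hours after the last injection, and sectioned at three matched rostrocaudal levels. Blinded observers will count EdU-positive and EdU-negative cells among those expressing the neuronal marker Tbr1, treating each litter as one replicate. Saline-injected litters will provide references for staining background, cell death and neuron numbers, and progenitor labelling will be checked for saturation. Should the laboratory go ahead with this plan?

The estimate rests on an unlabelled neuron having finished replication before the first injection, so we should start with whether a cell could slip between doses. Cortical S phase at this age lasts roughly four hours or more, and each dose remains available for something like an hour. The unlabelled gap is then about three hours, too short to contain a whole S phase. The saturation check would expose inadequate dosing or delivery. Cells entering S phase after the last dose has cleared could escape, but they would hardly have time to finish replication, divide and express Tbr1 before fixation.

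Dilution could also create false negatives. With cycles of around ten hours, however, we expect only two or three divisions during the experiment, and progenitors take up fresh EdU in each round. A neuron that has left the cycle keeps its label. Cells caught at the very end of S phase may be faint, but that blurs the time boundary only slightly, and the saline litters define background.

Toxicity deserves more thought, because EdU can damage DNA and stall later cycles. Selective loss of labelled neurons would inflate the unlabelled fraction. Yet the individual doses are modest, totalling 90 mg/kg, and exposure lasts only a day. Any distortion large enough to matter should appear as extra cell death or fewer neurons relative to the saline litters, and both are being measured.

Finally, development varies between litters and across the cortex. Six litters as replicates, matched levels and blinded counting handle that sensibly. The denominator is the Tbr1-positive population present at E12.5, which is a reasonable definition of the earliest neurons. Later-born cells are absent from it, as they should be for this question.

Yes, the laboratory should go ahead as planned. We can be reasonably confident that the EdU-negative share of Tbr1-positive cells will estimate the fraction that completed their last replication before E11.5.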